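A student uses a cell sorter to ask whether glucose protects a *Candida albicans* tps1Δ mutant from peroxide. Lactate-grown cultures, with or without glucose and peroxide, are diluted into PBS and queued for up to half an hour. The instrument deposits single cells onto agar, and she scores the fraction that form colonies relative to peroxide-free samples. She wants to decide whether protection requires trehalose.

The half hour in PBS is the detail to notice, because this mutant can die there within 20 minutes, apparently through hypoosmotic shock.

**1. Why don't the peroxide-free samples correct for that?**

Her result equals true survival multiplied by d(stressed)/d(unstressed), where d is the fraction surviving handling. Peroxide and glucose may each change d, so even precise, repeatable sorting can show false protection.

**2. What should she do instead?**

She should hold mutant and control cells from every treatment in PBS, growth medium and 1 M sorbitol for 30 minutes, plate them, and divide each count by its medium counterpart. If sorbitol preserves recovery, she should use it for all dilutions and washes. Comparing sorted with hand-plated cells checks for further losses in the instrument. She also needs matched prototrophs and a lower mutant peroxide dose, held constant with and without glucose.

**3. Could her answer change?**

Yes. With these changes together, glucose can prove unprotective or even harmful to the mutant. The diluent's own share is uncertain, and finding it requires varying only the diluent.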